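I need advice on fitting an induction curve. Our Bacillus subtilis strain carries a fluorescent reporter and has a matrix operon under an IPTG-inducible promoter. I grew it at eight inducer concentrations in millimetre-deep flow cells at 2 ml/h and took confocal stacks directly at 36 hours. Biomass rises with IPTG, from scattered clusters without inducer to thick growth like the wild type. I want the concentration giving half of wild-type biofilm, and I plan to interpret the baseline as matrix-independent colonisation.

The usual approach is to fit a sigmoid to those biomass values, but they may include cells that never attached. Such slow flow can leave loose clusters in place, and they matter most at low induction. They could create your entire baseline and make half of wild-type biofilm appear to need less IPTG. Subtracting a constant is unsafe because the loose amount may vary with dose.

I would rerun the series as follows.

1. Step up the flow in spare wild-type channels until drifting ends and biomass stabilises without structures detaching.
2. Flush all doses and wild-type controls at that rate for the same time, in their complete growth media at growth temperature.
3. Image matching fields on either side of the flush. Divide later biomass by earlier biomass to get the retained fraction, since this bias has no established size.
4. Resume 2 ml/h and assess viability with SYTO 9 and propidium iodide.
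5. Fit retained biomass relative to flushed wild type, and read off the dose at 0.5.

Claim matrix-independent colonisation only if uninduced clusters stay, are alive and cannot be explained by promoter leakage.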